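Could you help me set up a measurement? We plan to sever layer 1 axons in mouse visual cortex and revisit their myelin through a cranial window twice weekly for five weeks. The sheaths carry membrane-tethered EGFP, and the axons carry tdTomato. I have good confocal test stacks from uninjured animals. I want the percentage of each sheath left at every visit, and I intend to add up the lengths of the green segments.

Change the imaging mode before you collect baselines. After its axon dies, a sheath can persist as bright pieces connected by thin, dim membrane. Two-photon imaging can detect these connections where confocal stacks show apparent breaks, so adding up confocal segments probably exaggerates loss. Your uninjured animals cannot reveal this problem, and dividing by baseline won't cancel it, because the dimming develops later in the affected sheaths.

1. Use two-photon excitation at 920 nm for every visit. A 20×, 1.0 NA water objective and 1.5 µm z-steps are suitable.
2. Run a pilot on sheaths whose axons are already gone. Choose power, averaging, and a threshold that put the faint connections above background.
3. Select sheaths lying roughly parallel to the pia. Save their baseline traces, and register later stacks using nearby structures.
4. Trace on projections of about eight slices. Wherever you see a break, raise the contrast and examine the slices individually.
5. Measure bright pieces and dim connections together as one sheath. Deduct only shortened ends and stretches without signal longer than about 1.5 µm. That cutoff is a convention.
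6. Calculate percent remaining as 100 × current length / baseline length.
7. If you have spectral confocal reflectance, assess compaction separately. Merge the 448, 488, 552, and 638 nm reflections, and divide reflective length by EGFP length. Reflectance can drop within a day while the membrane is still there.

The evidence for the confocal bias is qualitative, and even two-photon imaging may miss some membrane. To estimate the bias on your equipment, image healthy and degenerating sheaths both ways in the same session, and look for a confocal shortfall restricted to the degenerating ones. If you can only use confocal, report your lengths as likely lower bounds. They can still show that sheaths outlive their axons.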